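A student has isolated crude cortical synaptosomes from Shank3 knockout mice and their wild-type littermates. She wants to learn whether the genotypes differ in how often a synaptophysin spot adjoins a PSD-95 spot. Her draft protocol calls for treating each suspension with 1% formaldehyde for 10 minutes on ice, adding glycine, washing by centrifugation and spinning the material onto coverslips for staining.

**Question 1. Which choice most needs changing, and why?**

She should replace the formaldehyde. Even this mild exposure clumps synaptosomes in suspension, probably because its reversible reactions escape complete quenching. Unrelated particles can then pass for synapses, and discarding large clumps leaves those small pairs in the count. How much this distorts the result is unmeasured.

**Question 2. What should she do at the bench?**

She should suspend the material in cold PBS and add ethylene glycol bis(succinimidyl succinate), called EGS, to 2–2.5 mM from fresh stock in dry DMSO. Tris must be absent because it consumes EGS. After 10 minutes, she quenches with 50 mM glycine, pH 7.0, for 30 minutes at 4°C. An hour on positively charged polylysine glass captures the negative particles, with no spin or chemical coupling.

**Question 3. Can she now accept every pair?**

No, because aggregates also form without fixative, especially with pelleting and delays. She should minimize both, then dye two aliquots differently and combine them before processing. Objects carrying both dyes point to aggregation.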